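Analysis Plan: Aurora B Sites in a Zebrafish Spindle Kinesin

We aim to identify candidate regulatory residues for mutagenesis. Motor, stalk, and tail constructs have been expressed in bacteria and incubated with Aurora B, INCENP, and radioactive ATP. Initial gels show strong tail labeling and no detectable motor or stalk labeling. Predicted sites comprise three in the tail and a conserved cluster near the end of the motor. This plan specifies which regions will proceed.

The motor will be classified as unresolved, because misfolding in bacteria can mask sites that a shorter fragment would present. We will assay nested fragments, starting at about 120 residues, that span its cluster with flanking sequence and end in loops. Reproducible, kinase-dependent labeling of any fragment will advance the region. Provisional exclusion will require negative results from short, soluble fragments. Conserved sites in a positive motor fragment will enter mutagenesis regardless of the tail's intensity, and will be checked in native kinesin because truncation may expose buried residues.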